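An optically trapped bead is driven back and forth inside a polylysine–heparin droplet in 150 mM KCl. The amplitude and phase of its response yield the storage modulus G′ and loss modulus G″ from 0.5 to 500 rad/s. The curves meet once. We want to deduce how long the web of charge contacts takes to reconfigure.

Inverting the crossing frequency could mistake conformational motion for much slower reconfiguration. Both contribute stress, so G(t) = Σ(ηᵢ/τᵢ)exp(−t/τᵢ), with viscosities ηᵢ and times τ₀ < τ₁. Fourier transformation gives:

G′ = Σηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σηᵢω/[1 + (ωτᵢ)²]

Equating these, neglecting τ₀ and writing x = ωτ₁, yields (η₀/η₁)(1 + x²) = x − 1. Real solutions require η₀/η₁ below about 0.21. Beyond roughly a fifth to a quarter, therefore, only a fast crossing survives. Instead, fit both full expressions simultaneously with shared, nonnegative parameters, and report τ₁.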